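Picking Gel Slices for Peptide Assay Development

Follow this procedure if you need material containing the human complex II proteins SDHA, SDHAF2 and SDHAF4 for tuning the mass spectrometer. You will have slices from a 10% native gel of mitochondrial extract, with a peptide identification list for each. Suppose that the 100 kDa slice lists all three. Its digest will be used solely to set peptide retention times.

1. Choose the slice with strong peptide signals for all three proteins, because you need only their presence. Trouble arises when a slice is named as a complex, since purified human SDHAF4 reaches 100 kDa on these gels without any partner. Patterns differ between labs, so binding claims need local standards and co-immunoprecipitation. Tuning makes no such claim.
2. Apply the usual identification thresholds, because a peptide is the same whether its protein was bound or free.
3. Inject that digest and record the retention times.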